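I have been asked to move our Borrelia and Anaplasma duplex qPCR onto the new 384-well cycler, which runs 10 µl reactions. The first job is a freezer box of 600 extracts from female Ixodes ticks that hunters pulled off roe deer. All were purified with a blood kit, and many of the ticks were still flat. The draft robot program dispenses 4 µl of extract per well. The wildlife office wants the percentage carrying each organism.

These ticks were attached, so even flat, kit-purified ones may inhibit qPCR. Some extracts can lose a target completely while others give normal Cq values. The draft makes extract 40% of the reaction. I will scale from 2 µl per 25 µl instead, giving 0.8 µl per well, in duplicate. Reports differ between labs, so I must check our chemistry. I will spike both targets into reactions from 40–50 negative extracts covering all feeding stages, count outright failures separately for each target, and lower the volume until there are none.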